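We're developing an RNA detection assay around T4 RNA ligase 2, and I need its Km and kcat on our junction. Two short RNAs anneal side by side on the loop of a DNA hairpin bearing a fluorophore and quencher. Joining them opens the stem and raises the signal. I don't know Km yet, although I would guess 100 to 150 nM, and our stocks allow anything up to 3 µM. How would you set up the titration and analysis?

Let the beacon's working range determine the titration. With DNA ligation, fluorescence can become delayed above about 300 nM while the enzyme carries on uninhibited. An ordinary fit would then tend to understate Km and Vmax, and an inhibition fit would return a meaningless Ki. That limit comes from a single probe and ligase, so you must check it for your RNA junction.

1. Prepare triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, even though this stops short of saturation. Use saturating ATP and about 1 nM ligase, or less if the dilute wells run out of substrate too fast.

2. Run 300, 600 and 1,200 nM alongside them to find where the reporter fails.

3. Make standard curves of nicked and sealed beacon, using one continuous RNA for the sealed form. Subtract the nicked slope from the sealed slope to get signal per nanomolar product, since unligated probe also emits.

4. View every raw trace. Draw your cutoff well under the first concentration showing a slow start or reduced rate.

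5. Verify any downturn with a fluorescently end-labelled junction that has no quencher. Cover the entire range under the same conditions, stop early, and run a urea gel. Multiply fraction joined by substrate concentration, because the fraction shrinks even with normal saturation. Consider inhibition only if the gel rates decrease as well. Keep any high wells that are free of lag and agree with the gel.

6. Divide valid initial slopes by the factor from step 3, fit v = Vmax[S]/(Km + [S]), and compute kcat = Vmax/[E]. State what you omitted and why.

Expect modest precision, and refit without your top retained concentration to test stability. If Km turns out near or beyond the ceiling, switch to gel time courses.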